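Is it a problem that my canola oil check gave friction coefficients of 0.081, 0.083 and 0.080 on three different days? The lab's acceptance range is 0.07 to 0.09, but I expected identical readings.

No, that's a good result. All three readings sit near the middle of the acceptance range, with a mean of 0.081 and a relative standard deviation of about 2%, which is very good for friction measured on different days.

Identical readings would be unusual, because friction depends on the whole contact as well as the oil. Tiny differences in surface wear, cleaning, alignment and temperature easily shift the third decimal place. Your food samples will probably vary more than this between loadings.

Carry on with your measurements, and keep logging the check along with the date, oil bottle and any change of surfaces. Store the oil capped and in the dark, since it oxidises with age. If a reading ever falls outside the range, or the values creep steadily one way over several checks, clean the cell and repeat with fresh oil, then try new surfaces.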